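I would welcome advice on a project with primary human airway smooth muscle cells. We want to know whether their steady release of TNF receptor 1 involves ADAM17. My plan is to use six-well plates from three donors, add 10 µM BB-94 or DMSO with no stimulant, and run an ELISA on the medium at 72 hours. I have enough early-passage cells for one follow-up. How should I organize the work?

Run the drug test, and save those spare cells for ADAM17 knockdown. Strong inhibition in healthy cultures would be good evidence for a metalloproteinase, but weak inhibition would not exclude ADAM17. In resting human vascular smooth muscle cells, soluble FAS responds poorly to BB-94 and GM6001 and still falls when ADAM17 is depleted. This is not established for your receptor or cells, so check for it this way.

1. For each donor, prepare three lentiviral transductions: two different ADAM17 shRNAs and one non-targeting control. Use magnetic assistance and one infectious unit per cell.
2. Wait 48 hours, apply 1.2 µg/ml puromycin for 48 hours, and rest the cells for 48 hours. Check beforehand that this dose kills your untransduced cells.
3. Blot for ADAM17 to establish that both shRNAs deplete it.
4. Run replicate knockdown wells alongside control wells receiving 10 µM BB-94 or vehicle. Give every group the same DMSO concentration, feeding schedule and collection time.
5. Harvest medium after a further 72 hours, run the ELISA, and divide by cell number. Stay with medium, because release can drop without the receptor visibly building up in lysates, as happens with FAS.
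6. Measure another known ADAM17 substrate in those samples. If a treatment does not suppress it, do not trust that treatment's negative result.

A clearly larger fall with both shRNAs than with BB-94 means the drug test understates ADAM17 dependence, although it does not explain the gap. A fall with both treatments also supports ADAM17. A response to the drug alone points you toward other metalloproteinases, and a response to neither toward other release routes.

This protocol is practical, but its superiority to inhibitors in a matched comparison is unproven. If both shRNAs lower release, carry ADAM17 forward into rescue, splice-form and vesicle tests before describing the mechanism as cleavage.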